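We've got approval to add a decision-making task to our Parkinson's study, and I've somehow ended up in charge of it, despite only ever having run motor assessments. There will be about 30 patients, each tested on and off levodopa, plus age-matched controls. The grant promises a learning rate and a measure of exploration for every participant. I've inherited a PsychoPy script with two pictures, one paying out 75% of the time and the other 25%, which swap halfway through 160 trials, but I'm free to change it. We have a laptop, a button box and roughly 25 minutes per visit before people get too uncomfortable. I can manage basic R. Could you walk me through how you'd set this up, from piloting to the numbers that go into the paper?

I'd keep the two pictures but add more reversals, because a single swap says little about an individual's learning rate, and long blocks build habits. After a swap, habitual choices of the old favourite get scored as exploration, even once fitted values have caught up. Start with 200 trials at 80/20, swapping every 20 to 30 trials, with picture positions randomised. At about four seconds a trial, that leaves time for practice and two rests. Allow at least three seconds to respond, and prepare two matched schedules with different pictures. Drifting payouts across three or four options are better if strategic exploration is central, but are harder on patients.

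Before recruiting, simulate 100 participants with known parameters, fit them, and check that recovered values correlate with the true ones, ideally around 0.8 or better. Also simulate groups differing only in habit, then only in randomness. If your analysis can't tell them apart, adjust the task or report both interpretations. Then pilot on five older adults and a few patients, including some off medication, checking comfort and above-chance performance.

Counterbalance visit order and task version, and test controls twice to estimate practice effects. Off usually means at least 12 hours without levodopa, with longer-acting drugs handled by your neurologist, and on means about an hour after dosing. Keep the time of day and responding hand constant. Record MDS-UPDRS III, MoCA and levodopa equivalent dose, and save choice, side, outcome and reaction time after every trial.

Fit a Q-learning model with softmax choice. This gives a learning rate and an inverse temperature, where lower values mean more exploratory or simply noisier choices. Hierarchical fitting steadies individual estimates, and the R package hBayesDM is a good starting point, though pairing visits within one model is worth a statistician's help. Compare versions with a tendency to repeat choices and with separate learning rates for wins and losses, since levodopa could affect either. Model repetition as a running average of past choices with a fitted decay, since the last choice alone misses slow habits. Check that the winning model reproduces your participants' reversal curves.

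In the paper, report both parameters, plus any repetition terms, by group and condition, the on minus off differences and patient versus control differences with intervals, and your recovery results. Add accuracy, win-stay and lose-shift rates, which remain usable if the model fits poorly.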